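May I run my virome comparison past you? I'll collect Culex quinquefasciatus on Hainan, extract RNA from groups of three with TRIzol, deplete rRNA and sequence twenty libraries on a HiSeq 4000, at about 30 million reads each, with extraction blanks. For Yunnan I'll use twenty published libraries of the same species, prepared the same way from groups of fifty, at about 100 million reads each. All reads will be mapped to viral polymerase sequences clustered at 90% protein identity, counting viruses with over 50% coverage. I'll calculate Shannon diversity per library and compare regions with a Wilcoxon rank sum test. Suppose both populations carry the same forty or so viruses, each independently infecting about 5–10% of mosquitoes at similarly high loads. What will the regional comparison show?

Yunnan will almost certainly look significantly more diverse, even though the viromes are the same. The cause is pool size. At 5–10% prevalence, three mosquitoes have a 14–27% chance of including a given virus, so you'd see roughly 6–11 per library. With fifty, that becomes 92–99%, or nearly all forty. With similar loads, I'd estimate Shannon values around 2 versus 3.5, which twenty libraries each will easily separate. Would matching read depth help? Hardly, since the missing viruses never entered your tubes. I'd use pools of fifty, or combine your libraries to represent about fifty mosquitoes and compare descriptively, since that leaves only one Hainan replicate.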